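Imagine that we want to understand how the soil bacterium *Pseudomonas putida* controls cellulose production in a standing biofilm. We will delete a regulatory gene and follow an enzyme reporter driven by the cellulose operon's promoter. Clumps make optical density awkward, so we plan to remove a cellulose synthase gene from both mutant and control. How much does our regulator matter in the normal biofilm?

You have been taught that whatever two strains share drops out of their comparison. Here that requires the regulator's measured effect to be the same with and without matrix, and that can fail. In *Vibrio fischeri* ES114, standing in medium with calcium, a litR deletion gives about twice the sypA reporter signal when both strains lack the polysaccharide gene sypQ. With that gene present, it gives almost no increase.

Whether *P. putida* behaves this way is something we must measure. So we grow four strains side by side in our biofilm conditions: control and regulator mutant, each with and without the synthase. We sample films and clumps too, and calculate mutant over control for each background across biological replicates. Close agreement lets us keep the convenient pair for this promoter and condition.

Disagreement means reporting both, because sticky cultures can be misread. A sensible, though unproven, next step is to harvest everything, disrupt it mechanically, and express activity per total protein. Verify recovery, lysis and normalisation, and then use the intact ratio for the normal biofilm.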